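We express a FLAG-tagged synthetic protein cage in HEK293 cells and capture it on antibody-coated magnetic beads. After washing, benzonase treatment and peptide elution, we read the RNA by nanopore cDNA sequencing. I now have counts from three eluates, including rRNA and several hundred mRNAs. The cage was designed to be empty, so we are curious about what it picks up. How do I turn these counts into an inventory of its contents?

First find out what the beads deliver when there is no cage. Cellular RNA–protein complexes can stick to beads and may protect their RNA from benzonase. With a nearly empty cage, they could account for most of your inventory.

1. Prepare three fresh pairs of cage-expressing and empty-vector cultures with equal cell numbers.
2. Use identical beads, washes, digestion and elution, and sequence the corresponding eluates alike, noting RNA yields. Input lysate or beads in buffer will not reproduce this background.
3. Divide each transcript's counts per million in the cage eluate by its control value, and test the raw counts in edgeR. After dropping barely detected transcripts, start with eightfold enrichment and adjusted p below 0.01.
4. Compare equal eluate volumes by RT-qPCR, including rRNA, because read shares do not measure amounts.
5. Digest both eluates with and without a treatment that opens cages. Enclosed candidates should become sensitive, and the control shows whether cellular complexes behave similarly.

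List unenriched transcripts as unresolved from background. Repeat the control if you change beads.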